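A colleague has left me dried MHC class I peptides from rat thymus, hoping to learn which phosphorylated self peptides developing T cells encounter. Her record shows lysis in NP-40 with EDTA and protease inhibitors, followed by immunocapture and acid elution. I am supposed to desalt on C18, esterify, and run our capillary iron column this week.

That lysis buffer contained detergent but no nuclease. C18 would concentrate leftover NP-40, suppressing my signal, and could lose polar peptides too. I'll use a HILIC tip instead, applying and washing the sample in 90% acetonitrile/20 mM ammonium formate (pH 3) and releasing it with 50% acetonitrile/0.2% acetic acid. Beforehand, to prevent DNA blockages, I'll incubate with 5 U Benzonase in 100 µL of 20 mM Tris (pH 8) and 2 mM MgCl₂ for an hour at 37 °C. Both esterifications get just 15 minutes, limiting side reactions. Phosphopeptide recovery is poorly established, so I'll spike standards.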